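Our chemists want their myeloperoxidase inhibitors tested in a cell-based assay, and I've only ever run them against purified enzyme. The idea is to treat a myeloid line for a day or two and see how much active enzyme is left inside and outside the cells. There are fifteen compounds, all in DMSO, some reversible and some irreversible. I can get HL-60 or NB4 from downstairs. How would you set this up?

I'd use undifferentiated HL-60, which are rich in MPO. Seed at 300,000 cells/mL and treat for 24 and 48 hours at 0.1, 1 and 10 µM in triplicate, keeping DMSO at 0.1%. Include vehicle, cell-free medium and 100 µM 4-aminobenzoic acid hydrazide controls, and check viability.

Peroxide arising in the medium irreversibly inactivates secreted MPO, confounding that readout. Run parallel wells with catalase, starting near 0.5 µM and renewed daily.

Save the medium, wash the cells and lyse in 0.5% Triton X-100, adding 50 nM catalase to medium and lysate. Antibody-capture MPO from both, wash away the catalase, and measure activity with Amplex Red and peroxide. Normalise to MPO protein by ELISA in separate wells, then run full curves on hits.

Washing removes reversible inhibitors, so they will look falsely inactive. Also test all fifteen on live cells with compound present, using aminophenyl fluorescein and a low peroxide dose, without catalase. Mechanism-based irreversible inhibitors need peroxide too, so catalase may mask them. Retest negatives without it, adding a little glucose oxidase to compound and vehicle wells alike.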